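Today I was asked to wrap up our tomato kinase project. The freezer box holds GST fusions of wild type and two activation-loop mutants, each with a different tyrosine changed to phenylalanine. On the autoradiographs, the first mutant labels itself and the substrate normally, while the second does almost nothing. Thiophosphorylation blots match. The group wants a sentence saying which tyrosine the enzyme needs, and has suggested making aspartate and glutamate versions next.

Everything in that box shares one fusion partner. It is tempting to let the active wild type and first mutant vouch for GST, but they can't tell me what it does to the second mutant, which might work perfectly well on MBP. The blots only confirm the behavior of the same proteins. A second tag therefore comes ahead of any new substitutions.

First, I'll make wild type, both mutants and a kinase-dead control as GST and MBP fusions. I'll purify them in parallel, with independent repeats, since comparing old stocks against fresh ones would confuse tag with batch.

Second, I'll cut the tag off part of every preparation and separate it away. That is a precaution, as folding or phosphorylation acquired in the bacteria may persist.

Third, I'll assay autophosphorylation and substrate phosphorylation together, with equal molar kinase and time points in the linear range.

Fourth, I'll calculate (mutant rate − kinase-dead rate) / (wild-type rate − kinase-dead rate) within each format, and see whether the formats differ by more than my repeat preparations.

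Fifth, I'll choose the wording. Near-zero values everywhere mean that the tyrosine is required in vitro. Retained activity everywhere means that the substitution is tolerated. A split means a construct-dependent effect, and I would then examine aggregation, stability and activation-loop phosphorylation. I can't just pick the tag I prefer, because little is known about how common splits are or which fusion is closer to the native enzyme.

Finally, I'll request native-promoter lines in the tomato knockout, including a wild-type rescue, and compare protein levels. Failure to complement would show a biological need without proving a catalytic one.

The acidic substitutions can wait. They may inactivate the enzyme even at a site that accepts phenylalanine, and any phosphorylation claim needs direct detection anyway. Today's provisional sentence is that the second mutant has little activity as a GST fusion.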